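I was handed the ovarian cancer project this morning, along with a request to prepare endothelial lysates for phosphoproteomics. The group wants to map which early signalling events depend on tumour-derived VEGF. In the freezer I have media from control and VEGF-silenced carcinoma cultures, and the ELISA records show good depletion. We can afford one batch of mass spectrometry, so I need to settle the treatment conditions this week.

Before anything else, I need to titrate the control medium against a cheap phospho-ERK blot. At full strength, leftover VEGF and other ligands could saturate signalling, and I would pay for two nearly identical profiles. I'll try neat, 1:5, 1:20, 1:50 and 1:100, continuing until the band weakens. Then I'll prepare both arms at one strength that gives a strong but submaximal signal. Other phosphosites may plateau at different doses, so I should check the key ones too. I'll label the map with that dilution, because it only describes VEGF's contribution there.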